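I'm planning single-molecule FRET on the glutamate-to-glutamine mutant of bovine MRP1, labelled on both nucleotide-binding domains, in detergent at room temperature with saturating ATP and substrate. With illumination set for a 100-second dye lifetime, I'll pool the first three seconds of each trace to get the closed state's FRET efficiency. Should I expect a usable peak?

Bleaching is the usual worry, but it will take only about 3% of your molecules in three seconds.

More interesting is that you're blocking just one exit from a state, which achieves little when another is equally quick. This mutant can reopen by reversing closure, and does so after about 30 seconds, much as wild type does through hydrolysis. Anyone needing prolonged closure would have to compare its occupancy and dwell time with those of vanadate-trapped wild type.

You only want a peak's position, however, and such slow exchange affects its height without moving it. Active mutant molecules are closed about 80% of the time, so expect a clear high-FRET peak, alongside a low one from open and inactive molecules. Use the mutant as planned, and fit the upper peak.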